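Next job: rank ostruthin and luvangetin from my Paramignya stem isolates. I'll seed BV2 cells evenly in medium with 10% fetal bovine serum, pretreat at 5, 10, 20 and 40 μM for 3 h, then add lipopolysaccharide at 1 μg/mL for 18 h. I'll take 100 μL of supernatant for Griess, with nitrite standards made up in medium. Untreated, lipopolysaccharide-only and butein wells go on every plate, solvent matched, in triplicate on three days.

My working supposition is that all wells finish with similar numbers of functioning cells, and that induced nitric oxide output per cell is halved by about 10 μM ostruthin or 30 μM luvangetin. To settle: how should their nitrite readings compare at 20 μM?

Ostruthin should give the lower nitrite reading. At 20 μM it is at twice its half-inhibitory concentration, while luvangetin is at two thirds of its own. Assuming simple curves with a slope of one and full inhibition at high dose, the induced signal remaining is roughly 1/(1 + 20/10), or 33%, for ostruthin and 1/(1 + 20/30), or 60%, for luvangetin. Steeper curves would widen the gap.

Griess measures nitrite accumulated in the whole well, so a compound that killed cells could pass for a better inhibitor. That needs unequal numbers of functioning cells, however, and on my supposition they are similar, so nitrite per well follows output per cell. The readout should preserve that relationship. Both compounds are coumarins that absorb mainly in the ultraviolet and should add essentially nothing at 540 nm, the standards in medium account for its background, and solvent is matched throughout.

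For each plate, I'll subtract the untreated value and express the result as a percentage of the similarly corrected lipopolysaccharide-only value, with butein confirming that inhibition is detectable. If lipopolysaccharide alone raised nitrite by 30 μM, for example, I'd expect rises of roughly 10 μM with ostruthin and 18 μM with luvangetin.

The expected order at 20 μM stands: lipopolysaccharide alone highest, then luvangetin, then ostruthin, then untreated, with ostruthin leaving a little over half as much induced nitrite as luvangetin.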